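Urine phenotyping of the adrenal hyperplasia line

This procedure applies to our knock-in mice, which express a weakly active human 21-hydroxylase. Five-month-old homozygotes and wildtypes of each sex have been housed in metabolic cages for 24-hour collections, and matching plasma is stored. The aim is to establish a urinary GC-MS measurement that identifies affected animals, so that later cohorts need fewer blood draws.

1. Target tetrahydroprogesterone with three extra hydroxyl groups in both sexes. Lacking adrenal CYP17A1, these mice accumulate progesterone, which they hydroxylate heavily. Candidates borrowed from human metabolism, such as pregnanediol, carry too few hydroxyls to capture this product.
2. Record full scans and compare genotypes separately by sex. Keep unmatched peaks, because human libraries may omit the marker.
3. Locate the methyloxime-trimethylsilyl derivative. One ketone and four hydroxyls give 366 + 29 + (4 × 72) = 683, with predicted fragments at m/z 652 and 562.
4. Examine the retention index and entire spectrum before selecting quantifier and qualifier ions, because tetrahydrocortisol has the same mass.
5. Label results semiquantitative unless you have an authentic standard. The hydroxyl assignments at 6, 11 and 16 remain tentative.
6. Use reduced tetrahydrocorticosterone as corroboration in females only. It is undetectable in normal males, so its absence cannot identify a male mutant.
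7. Derive cutoffs for each sex, then check them in separate genotyped mice and against plasma progesterone. The marker rests on one line at one age, and its diagnostic accuracy is unknown.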